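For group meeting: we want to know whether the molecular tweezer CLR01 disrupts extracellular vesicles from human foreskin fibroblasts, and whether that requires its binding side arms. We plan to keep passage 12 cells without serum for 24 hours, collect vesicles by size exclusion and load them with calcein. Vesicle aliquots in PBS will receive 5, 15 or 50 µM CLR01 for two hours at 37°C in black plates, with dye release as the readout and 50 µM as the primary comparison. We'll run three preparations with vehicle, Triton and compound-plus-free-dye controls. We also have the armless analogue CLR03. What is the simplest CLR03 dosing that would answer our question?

Our primary comparison is at 50 µM, so we need to decide whether anything would make a single matched dose of CLR03 misleading. The analogue keeps the phosphate-bearing core but lacks the walls that form the binding cavity. At equal molarity it therefore brings roughly the same charge and counterions, and neither compound adds appreciably to the osmolarity of PBS. Lower CLR03 doses would help us rank potency if it proved active, but we are only asking whether the effect survives removal of the arms.

The two hours at 37°C deserve a thought, because vesicles can leak calcein unaided or stick to the plate. Calcein is highly charged and crosses intact membranes slowly, though, and our vehicle wells spend the same time in the same plastic. The gap between vehicle and Triton will tell us how much releasable signal each preparation still has at the end. Extra analogue concentrations would add nothing to that.

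We might also wonder whether the compounds stay equally available, since CLR01 binds exposed lysines and arginines and could be soaked up by protein. Serum-free collection followed by size exclusion leaves little soluble protein to do this, and any depletion would weaken CLR01 rather than create a false dependence on its arms. Our three CLR01 doses will already show where the response lies.

Finally, an aromatic compound could alter fluorescence without touching a membrane. Anionic calcein is a poor guest for an anionic tweezer, and CLR03 has no cavity to offer it. The planned compound-plus-free-dye wells cover this for both molecules.

We'll use CLR03 at 50 µM only, in the same vehicle and on the same plate as CLR01, for two hours in each of the three preparations. We can be quite confident that this is enough. Release above vehicle with CLR01 but not CLR03 would mean the disruption requires the side arms at that concentration, while similar release with both would mean it does not.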